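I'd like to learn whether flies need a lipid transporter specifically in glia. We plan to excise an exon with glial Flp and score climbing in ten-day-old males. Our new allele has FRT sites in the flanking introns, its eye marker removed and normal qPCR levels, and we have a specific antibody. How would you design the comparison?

Your deletion is local, but the edits permitting it are everywhere. When controls don't share such groundwork fully, its effects get counted as targeted ones. Short DNA complexed with branched polyethylenimine, for instance, can reduce secretion of a viral antigen regardless of sequence, mimicking knockdown.

Your FRT sites could similarly act unaided. Against heterozygous controls, a recessive fault in muscle would then look glial.

The mouse equivalent, a floxed allele, can be nearly null without recombinase, despite intronic sites, marker removal and unchanged qPCR. For your flies, that's only a possibility to exclude. Test heterozygotes and homozygotes, each with and without Flp, on one background, and stain their brains. Establish whether Flp-negative homozygotes have normal protein and climbing, and assign to glia only the additional defect that excision brings.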